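When no drug crosses skin from a liquid-fed hydrogel microneedle patch, it is tempting to call the drug impermeable. Yet a loosely weighted patch can lift out, leaving its needles without the skin's water, which they need to swell and deliver anything.

Similarly, droplets of ionic liquid on a thin carbon coating seem to show how carbon is wetted. Large doses can push the coating aside, however, leaving them on the support. Both measurements assume an attachment that the test itself can undo.

**Exercise**

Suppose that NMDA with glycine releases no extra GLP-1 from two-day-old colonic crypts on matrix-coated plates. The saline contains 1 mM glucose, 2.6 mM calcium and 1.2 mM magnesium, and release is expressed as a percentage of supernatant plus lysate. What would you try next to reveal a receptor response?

**Solution**

The obvious move, omitting magnesium to unblock the channel, changes the liquid over an attached layer. Adhesion that sufficed earlier may then fail. Like the patch, the crypts could leave their place, shrinking the lysate and inflating percentage release.

Limited evidence shows that established crypts can detach rapidly without magnesium, even with calcium present. Unlike the patch, they probably need an ion to grip, so the remedy lies in the buffer. Keep 1.2 mM in washes. Pilot stimulations at 1.2, 0.6, 0.3 and 0.1 mM, counting the same fields before and afterwards. Use the lowest concentration that matches 1.2 mM for attachment, LDH leakage, and basal and forskolin/IBMX-stimulated secretion.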